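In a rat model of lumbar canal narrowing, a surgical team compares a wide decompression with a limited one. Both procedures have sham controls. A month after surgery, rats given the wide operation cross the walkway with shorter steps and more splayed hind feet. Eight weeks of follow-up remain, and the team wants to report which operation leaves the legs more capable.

**Why can't the team declare the limited operation the winner?**

The wide operation might preserve more motor capacity while leaving more pain. Rats protecting tender limbs shorten and spread their steps, so the walkway could put the operations in the wrong order.

**What should they add, and when?**

They should start fortnightly filament and tail flick testing now, using rat-appropriate settings and comparing with shams, since baselines were missed. At the final visit, they should calculate distance over time during steady swimming away from the walls, because water unloads the feet. They should also train the rats on the rotarod and average three accelerating runs. Saving this for last avoids possibly rehabilitating the animals midway.

**How should they read the outcome?**

Swimming and rotarod, relative to shams, decide the motor ranking. If the wide group does better on both and is more sensitive, its gait suggests guarding. If it does worse on both, real impairment is supported. The approach has only modest backing, from mice, so they should repeat the walkway with non-sedating analgesia.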